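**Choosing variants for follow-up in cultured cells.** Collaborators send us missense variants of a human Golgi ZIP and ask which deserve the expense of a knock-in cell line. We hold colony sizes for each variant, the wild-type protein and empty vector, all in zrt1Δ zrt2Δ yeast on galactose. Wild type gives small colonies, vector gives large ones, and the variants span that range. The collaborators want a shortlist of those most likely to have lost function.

1. Postpone ranking. Small colonies may signal activity, because a Golgi ZIP can apparently oversupply cytosolic zinc even in this host.
2. Replate on galactose with and without 20 µM TPEN, a cell-penetrating chelator, lowering the dose if vector growth suffers. Zinc supplementation is less telling, since it may simply add another stress.
3. Check that wild-type colonies themselves enlarge. Chelation should not relieve expression burden, so this links smallness to transport. Otherwise, withhold the shortlist.
4. Given rescue, shortlist variants resembling vector on plain galactose. Precedent is limited, so verify expression and compare a transport-dead mutant.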